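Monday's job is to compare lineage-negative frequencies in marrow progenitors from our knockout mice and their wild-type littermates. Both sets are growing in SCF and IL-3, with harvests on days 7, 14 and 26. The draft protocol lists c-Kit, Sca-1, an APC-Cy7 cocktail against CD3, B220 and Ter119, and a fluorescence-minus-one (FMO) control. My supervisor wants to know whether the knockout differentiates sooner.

What will be in those wells by day 26? Probably mostly mast cells, and they hold on to antibodies nonspecifically even after Fc block. The FMO never sees the cocktail, so its boundary would cut through their broad, dim signal. If three quarters of a culture were mast cells and a third of them crossed, I would lose 25 points of lineage-negative cells. A genotype that simply made more mast cells could seem to be making lymphocytes.

So the boundary must come from a tube that can show the binding. For each genotype and harvest, I will prepare the full stain, the FMO, and an otherwise complete panel with controls standing in for the lineage antibodies, matched by isotype, fluorochrome and concentration. The panel also needs CD11b and Gr-1 for myeloid cells, and FcεRIα on a separate channel so I do not mistake mast cells for c-Kit+Sca-1+ progenitors.

All three tubes get heparin with the Fc block, and a spare isotype tube goes without heparin. I will titrate ahead of time, taking the least heparin that gets the isotype close to the FMO without dulling positives in fresh marrow. Then I will gate above the treated isotype's dim population, starting at its 99.5th percentile. If the heparin does not arrive, I will gate on isotypes anyway.

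Those settings are unvalidated, and the evidence is qualitative, so I need checks. The artifact equals the isotype percentage beyond the FMO boundary minus the FMO percentage beyond it. It should consist largely of FcεRIα-positive cells and fall with heparin. Failing that, I will look at dead cells, antibody excess and compensation. Fresh marrow positives must still clear my gate, and other dim channels get their own isotypes.

On day 7, the FMO will do if both controls agree. Finally, I will split the lineage-negative results by FcεRIα, since the negative subset holds the progenitors and should suffer less distortion.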